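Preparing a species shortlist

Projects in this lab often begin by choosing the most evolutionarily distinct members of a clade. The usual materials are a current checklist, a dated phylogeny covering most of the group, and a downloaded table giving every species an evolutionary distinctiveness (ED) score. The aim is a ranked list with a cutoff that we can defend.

1. Flag imputed scores and their method. They can run high (genus means) or low (shared ED) even when tree-derived scores hold.
2. Sample complete dated trees, constraining missing species taxonomically, so that all are scored alike.
3. Sum branch length divided by descendant count from root to tip. Rank the medians, since placements are uncertain.
4. Compare old and new values by method, because the biases differ between labs and need checking locally.
5. If you cannot recalculate, require independent divergence evidence to admit or reject flagged species, since either decision could be wrong. Otherwise, mark them unresolved.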